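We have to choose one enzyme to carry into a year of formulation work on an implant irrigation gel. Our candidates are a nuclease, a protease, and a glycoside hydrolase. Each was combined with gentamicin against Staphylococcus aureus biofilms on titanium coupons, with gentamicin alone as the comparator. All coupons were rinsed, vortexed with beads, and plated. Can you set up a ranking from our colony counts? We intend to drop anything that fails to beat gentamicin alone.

Hold off on dropping candidates, because that rule could discard your best one. A surviving aggregate plates as one colony, so an enzyme that breaks aggregates apart is penalized. Tenfold fewer living cells per particle erases a full log of apparent benefit, and each enzyme may carry a different penalty.

Repeat the screen with a vehicle arm and each enzyme by itself, including cells shed into liquids. For each candidate, calculate (combination − gentamicin) − (enzyme − vehicle) from mean log10 counts, with a confidence interval. Treat negative scores as provisional support, because they assume similar dispersal with and without gentamicin.

Base the decision on equally dispersed samples. Check the vortexed suspensions microscopically, and where aggregation differs, wash samples from all arms free of drug and sonicate half of each gently. No setting is established for your coupons, so find one that brings counts to a plateau, spares a dispersed control culture, and equalizes particle sizes.

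Then rank by the reduction in total counts relative to gentamicin alone. Until that is done, label flat or higher counts as unresolved.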